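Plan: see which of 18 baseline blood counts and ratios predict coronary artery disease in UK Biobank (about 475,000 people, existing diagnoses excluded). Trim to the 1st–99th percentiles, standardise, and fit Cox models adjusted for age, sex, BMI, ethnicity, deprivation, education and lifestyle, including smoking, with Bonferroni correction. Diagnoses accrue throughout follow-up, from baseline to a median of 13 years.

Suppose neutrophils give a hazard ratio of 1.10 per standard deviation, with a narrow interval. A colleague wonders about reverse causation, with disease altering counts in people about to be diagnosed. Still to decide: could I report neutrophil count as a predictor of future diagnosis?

A Cox model compares, at each diagnosis, the baseline count of the person diagnosed with those of everyone still at risk. The hazard ratio therefore summarises events across the whole follow-up, and says whether the count carries information about later diagnosis, whatever the mechanism.

Silent coronary disease could well raise neutrophils at baseline. That would matter for a causal claim, but a count that reflects undiagnosed disease still predicts its diagnosis. Nor are imminent cases likely to dominate. If roughly 15% of events fell in the first two years, they would need a hazard ratio near 1.9 per standard deviation to produce 1.10 overall with no association afterwards, which is implausibly large for a routine count. In either case, the measurement precedes the diagnosis.

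So yes, provided it passes the Bonferroni threshold, I can report neutrophil count as a modest predictor of future coronary artery disease diagnosis, with a 10% higher hazard per standard deviation after adjustment for the listed covariates.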